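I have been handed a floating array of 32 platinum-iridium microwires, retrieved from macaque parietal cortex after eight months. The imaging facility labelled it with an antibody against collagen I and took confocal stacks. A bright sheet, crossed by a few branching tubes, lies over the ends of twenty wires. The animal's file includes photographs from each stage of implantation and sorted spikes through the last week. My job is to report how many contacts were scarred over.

Those branching tubes look like vessels, and they may have been on the brain before the wires went in. Pia contains collagen I and can peel off with a device, so the antibody alone cannot justify calling twenty contacts scarred.

I will trace the tubes as seen from the wire ends, mirror the drawing, and lay it on the photograph of bare cortex, positioning the grid from the placement photograph. If the branches coincide, and fit worse when I slide or turn them, the sheet includes original pia. That check matters because support for this approach is thin.

Then I need to know whether those wires ever got through it. Large spikes on the matched channels, lasting into the final sessions, would support tips in cortex and a sheet displaced during retrieval. Early spikes alone would leave room for gradual lifting, and quiet channels would settle nothing.

I will list contacts as pial, probably fibrotic, or unresolved, keeping pia out of the scar total. Cellular collagen extending from the base needs a separate look, since scar could also be present.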